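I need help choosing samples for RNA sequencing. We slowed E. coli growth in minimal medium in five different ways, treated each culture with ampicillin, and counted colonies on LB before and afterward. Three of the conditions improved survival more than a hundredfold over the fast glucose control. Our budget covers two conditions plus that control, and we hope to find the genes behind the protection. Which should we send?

First recount survivors in liquid, above all in the glucose control, because every fold change depends on it. Cells with damaged walls may recover in their own medium yet die on rich agar. Plates can miss all but a few percent of a fast culture's survivors while counting slow cultures well, so your hundredfold protection could be only severalfold.

Wash out the ampicillin and restore the original volume with each culture's drug-free treatment medium. Prepare at least three tenfold dilution series in that medium, ending in sterile wells. Incubate until no new wells become cloudy, allowing about six days for a five-hour doubling time. Convert the positive wells to a most probable number (MPN) with a table, then divide by the pretreatment MPN.

Plate the same suspensions and compare MPN-to-colony ratios across all six conditions, since this bias has been characterized in few strains. If the ratios differ, rank by MPN. Three wells per dilution leave about fivefold uncertainty either way, so add wells and independent cultures for close candidates. Sequence the two whose protection holds up best.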